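Would the signal appear even without the activity you are testing? Stem cuttings shaken in a chromosome-doubling drug give some doubled shoots, but shaking with just the medium and solvent can give some too, perhaps from stress. When yields are low, the drug may have contributed nothing.

Phosphate-removing enzymes pose a similar problem. Their targets are identified by lost antibody staining on peptide arrays, yet a catalytically dead enzyme can also reduce staining, and nobody knows why. The mechanisms may differ, but an untreated reference misses the background in both.

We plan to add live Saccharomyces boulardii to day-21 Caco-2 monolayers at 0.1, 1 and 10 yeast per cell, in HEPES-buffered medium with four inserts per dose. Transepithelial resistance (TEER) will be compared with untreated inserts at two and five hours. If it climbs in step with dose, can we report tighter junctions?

Raising the dose raises the physical load too, which corresponds to the shaking or the dead protein above. Yeast in general elevate Caco-2 TEER for some six hours, often more at higher doses and possibly through surface build-up. Because this occurs even over deteriorating junctions, the result would establish neither tightening nor integrity. Nor is there an established way to subtract it, as there is for the shoots, so proceed as follows.

1. Rely on TEER only before inoculation or for sterile-filtered supernatants.
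2. Include another harmless yeast at matching doses.
3. Add 1 mg/mL Lucifer Yellow apically with the yeast, and read basal fluorescence at once and hourly for at least seven hours.
4. Calculate 100 × treated increase / control increase, and claim support for tightening only if this is reliably under 100.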